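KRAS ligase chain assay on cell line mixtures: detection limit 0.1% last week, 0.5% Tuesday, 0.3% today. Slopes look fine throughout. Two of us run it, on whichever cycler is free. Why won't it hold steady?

Most likely your wild-type background is moving, which shifts the detection limit while leaving the slope intact. Sort your existing runs by cycler and operator, and compare the Ct gap between wild-type and a high standard. Then consider these causes:

1. The cyclers may differ. Small temperature offsets change mismatch discrimination, and slower ramps or reads allow more background ligation. If you read a dye in a separate hold, ligation may continue there even above the probes' predicted Tms, so ten extra seconds can matter. Time that step on each cycler and keep it as short as gives reliable readings. Use one machine and one saved file, including the channels collected.
2. Your setups may differ in ligase volume or time on the bench. Assemble a master mix on ice, add ligase last, and start promptly.
3. Product carryover may be intermittent, especially if water wells come up early or erratically. Use fresh aliquots and keep finished plates sealed and away from setup.
4. If wild-type is steady but the low standards scatter, you may have too few copies or inconsistent dilutions. At 10 ng, 0.1% is only about three mutant copies, so use 50 to 100 ng from one batch of single-use aliquots.

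The quickest test is for each of you to prepare a mix and run it on both cyclers the same day, with shared standards, water and six wild-type replicates. See whether the background follows the machine or the person.

If it follows neither, estimating the cutoff from only two or three blanks may explain the wobble. Establish it from about 20 wild-type replicates across runs, and quote the lowest level detected 95% of the time.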